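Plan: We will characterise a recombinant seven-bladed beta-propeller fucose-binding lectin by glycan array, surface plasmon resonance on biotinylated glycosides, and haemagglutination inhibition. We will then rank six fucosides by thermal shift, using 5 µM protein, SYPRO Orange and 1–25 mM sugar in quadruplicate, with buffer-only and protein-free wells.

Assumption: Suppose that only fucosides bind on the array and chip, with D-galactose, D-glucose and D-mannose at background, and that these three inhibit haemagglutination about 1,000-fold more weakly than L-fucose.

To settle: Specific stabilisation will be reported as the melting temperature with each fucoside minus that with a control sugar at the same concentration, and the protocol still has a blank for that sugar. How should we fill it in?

Subtracting a control sugar removes the general stabilisation that solutes give a protein, provided that the sugar does not itself bind at 1 to 25 mM. Galactose, glucose and mannose look like natural choices, but the array and chip tested tethered sugars under conditions that can miss millimolar binding. In our only assay with free sugars, all three inhibited, albeit weakly.

At the fucose sites, a thousandfold difference makes 25 mM control sugar roughly equivalent to 25 µM fucose. That would occupy very few sites if the dissociation constant for fucose is around a millimolar, but about half if it is a few tens of micromolar. We cannot safely take that constant from the chip, where multivalent attachment can exaggerate affinity.

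The propeller adds another uncertainty. Seven blades leave room for a second class of pocket with a different sugar preference, and haemagglutination inhibition reports mainly on the sites that hold red cells. A hexose could bind elsewhere and raise the melting temperature while barely inhibiting. We have no direct evidence of this, but our assays would not exclude it. Switching to D-fucose would not settle matters, since it is 6-deoxy-D-galactose and could fit a galactose pocket.

Ligand depletion is not a serious concern, because even fourteen sites per chain amount to only 70 µM, and our protein-free wells cover fluorescence from sugar and dye alone. The ranking at each concentration is also safe, since every fucoside has the same number subtracted. What we risk is understating specific stabilisation, perhaps enough to make a weak fucoside look inactive.

We can distinguish binding from solvent effects with a mirror-image pair. D-glucose and L-glucose affect water identically but are unlikely to fit a protein pocket equally well, so small, matching shifts would be good evidence that neither binds appreciably.

We should enter D-glucose, conditional on one preliminary melt comparing it with L-glucose and buffer across 1 to 25 mM. We think it more likely than not to pass. If it stabilises more than its mirror image, and L-glucose stays close to buffer, L-glucose takes its place.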